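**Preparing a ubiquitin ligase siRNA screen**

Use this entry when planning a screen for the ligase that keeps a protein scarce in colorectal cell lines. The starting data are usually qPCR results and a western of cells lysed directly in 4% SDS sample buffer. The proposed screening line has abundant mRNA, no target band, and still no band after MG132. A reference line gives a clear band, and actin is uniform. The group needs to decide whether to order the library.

Every blank lane here comes from the same extraction, whose recovery has never been checked. Even 4% SDS can leave a scarce protein undetected, and uniform actin does not exclude this. The MG132 result is inconclusive because protein could have accumulated below the detection limit.

1. Prepare 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol, **with and without 300 mM NaCl**. This comparison matters most. For 10 mL, use 0.6 mL of 5 M NaCl in place of water. KCl would precipitate the detergent.
2. Wash exponentially growing screening and reference cells twice with cold PBS. Split each into equal pellets so that both buffers receive the same material.
3. Add about 50 µL of buffer per million cells. Keep sonication and heating identical, as both can affect recovery.
4. Load equal cell equivalents on one gel. Salt may warp lanes, so quantify complete, unsaturated bands relative to a loading control.
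5. Adopt salt for all samples if it reproducibly uncovers or intensifies the band, and establish specificity by knockdown. If it has no effect, stay with standard buffer and log the target as undetectable under the tested conditions.
6. Look for residual losses by varying the salt and re-extracting any insoluble material. The evidence is qualitative and limited to RGC-32, so 300 mM may not be optimal.
7. If protein remains low for its mRNA, repeat MG132 and run a cycloheximide chase in the improved buffer. Probe MYC to verify that the drugs worked, and harvest before cells start dying.
8. Order the library if the protein turns over rapidly and accumulates with MG132. Scarce, stable protein that fails to accumulate points toward reduced translation and argues against the screen, although these assays do not measure synthesis directly.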